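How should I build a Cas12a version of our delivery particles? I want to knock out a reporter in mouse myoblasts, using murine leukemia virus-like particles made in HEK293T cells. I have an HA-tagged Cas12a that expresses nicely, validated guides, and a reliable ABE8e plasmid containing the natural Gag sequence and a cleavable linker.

Best answer. Your expression evidence covers only part of the protein you'll be making. In any translational fusion, the added coding sequence can pull down production of the entire chain. You'll be adding Gag, and ABE8e may be too active to have exposed a problem with it. If the particles come out lightly loaded, you could dismiss Cas12a unfairly.

This happens with the cytosine editor AncBE4max, where native Gag coding sequence limits packaging and human codons give around twice the cargo. The mechanism is unproven, and Cas12a may behave differently, so build two fusions. Keep native Gag in one, and encode the same amino acids with human codons in the other, since it's the producers that count. Don't touch the helper. Prepare them in parallel, measure HA and p30 by ELISA, and compare knockout over matched doses. If the HA-to-p30 ratio and knockout climb together, adopt the recoded Gag.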